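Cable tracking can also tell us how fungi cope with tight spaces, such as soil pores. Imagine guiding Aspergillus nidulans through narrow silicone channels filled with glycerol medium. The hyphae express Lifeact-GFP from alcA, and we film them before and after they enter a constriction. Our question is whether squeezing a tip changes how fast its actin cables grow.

Those cables are disturbed before they reach the constriction. On glycerol, alcA yields enough Lifeact to stabilize them and slow their growth about sixfold, potentially masking any response. Instead, grow and film the fungus in minimal medium with 2% threonine plus 0.01% glucose. Pairing the inducer with a little repressor makes less probe than glycerol does, so cables stay visible and recover most of their speed. The recipe is lightly tested, and glucose consumption may shift expression, so try nearby glucose levels in your device and take the dimmest trackable condition.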